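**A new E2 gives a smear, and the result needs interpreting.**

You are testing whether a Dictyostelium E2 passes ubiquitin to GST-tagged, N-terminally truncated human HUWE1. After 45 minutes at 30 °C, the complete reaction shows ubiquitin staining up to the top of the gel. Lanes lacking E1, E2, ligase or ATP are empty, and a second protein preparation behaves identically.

Leaving out an E2 removes its physical presence along with its activity. Limited evidence indicates that this ligase can smear even with an unchargeable E2.

Substitute a folded catalytic cysteine-to-alanine mutant at matching concentration. Separately, incubate both forms with E1, ubiquitin and Mg-ATP, looking for an 8.5 kDa shift that reduction abolishes. Conclude transfer when wild type alone shifts and smears. If both smear, the assay cannot decide.

With Ubc13-type enzymes, test charging partner-free, run ligase reactions with and without partner, and seek monoubiquitination and free chains before recording a negative.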